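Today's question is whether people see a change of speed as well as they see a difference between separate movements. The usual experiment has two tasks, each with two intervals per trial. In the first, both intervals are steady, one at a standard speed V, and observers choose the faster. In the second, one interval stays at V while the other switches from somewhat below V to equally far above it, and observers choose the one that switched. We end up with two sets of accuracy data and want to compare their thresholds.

Your most consequential decision is what goes on the horizontal axis. Write the switch as V − d to V + d. Its size is 2d, but an observer who never sees it can still answer by comparing how the intervals end, or how they begin, and those speeds differ by only d. Plot 2d and you double that person's threshold. Divide by the starting speed as well, and a Weber fraction of 0.20 turns into 0.50.

So first, fit accuracy against d, and fit the steady task against Δ, the test speed minus V. Read both thresholds at one accuracy level, using world speeds throughout or retinal speeds throughout. Plot (v_end − V)/V beside Δ/V. Give the full step as a labelled second analysis, remembering that a deficit found only there doesn't establish poorer sensitivity.

Second, estimate d/Δ with a confidence interval, ideally within observers. If each speed estimate carries independent Gaussian noise σ, the steady task gives d′ = Δ/(√2σ). Comparing endings gives d′ = d/(√2σ), predicting a ratio of 1. Comparing the changes within the intervals takes four estimates and gives d′ = 2d/(2σ), predicting 0.71. Even then, the full step is 1.41 times Δ. A ratio reliably above 1 suggests a cost beyond scoring.

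Third, check the steady task, where distance or duration varies with speed. Mix in equal-speed trials in which one interval lasts longer and travels farther, and run a binomial test against 50%. Calling the longer one faster points to distance, and avoiding it points to duration.

Finally, know the limits. The doubling vanishes if the step starts at V, and this account doesn't directly cover single-interval tasks. Evidence on what people actually do is modest, and matching thresholds won't prove that they compare endings. To isolate the switch itself, vary base speeds between intervals enough to make that comparison useless.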